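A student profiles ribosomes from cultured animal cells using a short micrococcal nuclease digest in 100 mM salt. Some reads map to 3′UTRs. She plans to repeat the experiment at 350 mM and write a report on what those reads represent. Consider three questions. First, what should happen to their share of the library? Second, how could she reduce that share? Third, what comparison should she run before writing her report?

A hasty report would mistake survival in high salt for proof of translation.

1. Their share should rise. These footprints tolerate salt, which may shield them by slowing the nuclease, so it does not act as a wash.
2. She should stay at 100 mM and digest more heavily, because they are lost faster than coding footprints.
3. She should split one lysate between both salt concentrations, titrate nuclease in each, and calculate 3′UTR reads over all mRNA reads. Findings vary among laboratories, so she needs to establish the effect in her own cells.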